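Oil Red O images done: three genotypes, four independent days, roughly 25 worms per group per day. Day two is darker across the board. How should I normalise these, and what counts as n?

Your n is four per genotype, one for each independent day, and the worms are subsamples. A uniformly darker day is normal for Oil Red O, so keep day two and treat day as a block.

1. Measure every worm the same way, ideally blinded. Convert the green channel to optical density, which is log10 of blank background intensity divided by pixel intensity, and average over a consistent body region.
2. Average the worms for each genotype on each day, giving twelve values.
3. Log-transform those means, since staining differences tend to be proportional.
4. Run an ANOVA with genotype and day as factors and no interaction. In Prism, that is repeated-measures one-way ANOVA matched by day. Follow with Dunnett's test against your control, or Tukey's for all pairs, and report fold changes with confidence intervals.
5. For the figure, divide by each day's control mean and plot the four daily means over faint individual worms, coloured by day. Don't run an ordinary ANOVA on those ratios, because the control has no variance.

If worm counts end up very uneven, use a mixed model with random effects for day and genotype within day.

Before starting, check day two's histograms for pixels clipped to black. Normalising can't recover those, so substantial clipping would justify repeating that day.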